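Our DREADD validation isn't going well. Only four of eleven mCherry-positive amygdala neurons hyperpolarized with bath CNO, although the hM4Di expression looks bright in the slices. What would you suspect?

I'd first suspect the readout. hM4Di hyperpolarizes through GIRK channels, often by only a few millivolts, and cells resting near the potassium reversal potential barely move. Much of its silencing comes from suppressing transmitter release, so four of eleven doesn't mean it has failed. Hold cells near −60 mV with a fixed current and compare rheobase, input resistance and evoked firing before and after ten minutes of 5 to 10 µM CNO, including mCherry-negative controls.

Next is washout of G protein signaling during whole-cell recording, especially if your responders were treated soonest after break-in. Use fresh internal with 0.3 mM GTP and 4 mM ATP, kept on ice, or try perforated patch. Use one cell per slice, since the effect often reverses poorly.

The quickest discriminator is 10 to 20 µM baclofen at the end of each recording. If that also fails, suspect dialysis or a cell type with little GIRK current. If it works, make fresh CNO and check that the patched cell itself expresses the receptor, because bright neuropil can make a negative soma look positive. A biocytin fill with mCherry staining will settle that.

If somatic effects remain weak, record evoked transmission in the target region, ideally with coexpressed channelrhodopsin. Suppression by CNO there, absent in mCherry-only controls, is good validation.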